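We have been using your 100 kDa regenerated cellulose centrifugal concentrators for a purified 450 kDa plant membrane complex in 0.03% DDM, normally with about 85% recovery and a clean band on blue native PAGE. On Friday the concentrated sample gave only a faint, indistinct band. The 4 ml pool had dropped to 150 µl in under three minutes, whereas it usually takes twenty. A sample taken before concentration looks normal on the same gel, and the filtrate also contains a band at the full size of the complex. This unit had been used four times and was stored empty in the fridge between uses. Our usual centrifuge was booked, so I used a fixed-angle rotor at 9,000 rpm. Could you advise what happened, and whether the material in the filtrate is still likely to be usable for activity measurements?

The membrane almost certainly lost its integrity, as an intact 100 kDa unit would neither run that fast nor pass a 450 kDa complex. The likeliest cause is storage empty, because regenerated cellulose can crack when it dries after use. The spin may have contributed: 9,000 rpm is roughly 9,000 g at a 10 cm radius, above the limit for many units of this size.

The filtrate is probably usable if it has been kept cold. Its full-size band suggests the complex is still assembled, although only an assay will confirm activity.

- Keep the filtrate on ice and assay it soon against your pre-concentration sample, comparing activity per amount of protein. You may not need to concentrate it.
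- If you do, use a new unit rinsed with your DDM buffer, at about 3,000 g or its rated limit if lower. Mix gently every five minutes and keep the filtrate until recovery is confirmed.
- If it is cloudy or specific activity is low, clarify it and recover the intact complex by size exclusion. Use a fresh preparation for quantitative work if activity stays low.

Please discard the failed unit. If you reuse others, keep the membrane covered with buffer or 20% ethanol at 4 °C, and treat unusually fast flow during a buffer rinse as a reason to replace them.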